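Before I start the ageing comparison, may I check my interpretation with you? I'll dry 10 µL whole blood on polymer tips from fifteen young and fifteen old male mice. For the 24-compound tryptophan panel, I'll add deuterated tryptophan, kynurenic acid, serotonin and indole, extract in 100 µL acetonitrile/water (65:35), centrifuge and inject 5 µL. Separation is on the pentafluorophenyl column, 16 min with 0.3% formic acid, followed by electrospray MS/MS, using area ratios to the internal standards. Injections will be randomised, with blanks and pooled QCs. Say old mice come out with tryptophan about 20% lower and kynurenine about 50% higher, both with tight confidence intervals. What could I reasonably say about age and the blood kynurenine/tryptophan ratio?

The supposed changes give a kynurenine/tryptophan ratio of 1.5/0.8, or about 1.9 times the young value. The question is whether old blood could behave differently enough in the assay to produce that.

Tryptophan has its own labelled standard, but kynurenine borrows one that probably elutes elsewhere. Ion suppression of kynurenine therefore need not cancel, and neither randomisation nor pooled QCs would expose a difference tied to age. However, suppression common to both groups drops out of the fold change. To create the whole kynurenine increase, its response relative to the standard would have to be 50% greater in old blood. With only about 0.5 µL of blood equivalent injected into a 16 min separation, and the same species and sex throughout, a much smaller difference is likely. Even then, the tryptophan fall alone would raise the ratio by 25%.

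Haematocrit also tends to fall with age. The tips collect a nearly fixed volume, but cell content can affect partitioning and release from the dried polymer, which standards added at extraction do not fully correct. As a rough illustration, a fall from 48% to 42% increases the plasma fraction by 12%. That would tend to move these two similar amino acids in the same direction, and could hardly separate them by nearly twofold.

It would be reasonable to conclude that old male mice of this strain have a whole-blood kynurenine/tryptophan ratio roughly 1.9 times that of young males, given matched sampling time, feeding and storage. The estimate and its interval should come from ratios calculated for each mouse. Labelled kynurenine, or spike recovery in separate young and old pools, would firm up the exact size. The result would fit greater kynurenine production, but would not establish IDO activation, since hepatic TDO, downstream metabolism and renal clearance also set this ratio.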